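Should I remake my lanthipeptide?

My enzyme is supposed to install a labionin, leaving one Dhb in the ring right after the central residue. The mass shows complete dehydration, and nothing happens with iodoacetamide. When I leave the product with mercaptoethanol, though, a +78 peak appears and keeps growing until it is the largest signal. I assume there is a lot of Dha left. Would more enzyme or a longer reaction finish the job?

Hold on to that batch, because it may already be finished. People tend to blame Dha because linear Dhb is a poor Michael acceptor, and yours looks further shielded by a quaternary carbon. Yet forming labionin can make Dhb in that very spot much more reactive, probably by distorting it.

First, settle the structure without mercaptoethanol. Your iodoacetamide result fits either labionin or lanthionine plus Dha, which have identical masses. Look for suppressed fragmentation across the rings, then hydrolyze, derivatize and identify the cross-link by LC-MS.

Next, make a linear version with alanine replacing the ring-forming serines and cysteine, and verify that its threonine still dehydrates. Don't simply mutate the threonine away, as that can switch the product to lanthionine.

Run both peptides at about 10 µM with 10 mM βME in 20 mM Tris, pH 8.0, at 37 °C. Activated Dhb should be around a third labeled after an hour and mostly labeled after five, with little or nothing in the control. Those expectations come from just one scaffold, but if you see that pattern with confirmed labionin, the adduct is no reason to start over.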